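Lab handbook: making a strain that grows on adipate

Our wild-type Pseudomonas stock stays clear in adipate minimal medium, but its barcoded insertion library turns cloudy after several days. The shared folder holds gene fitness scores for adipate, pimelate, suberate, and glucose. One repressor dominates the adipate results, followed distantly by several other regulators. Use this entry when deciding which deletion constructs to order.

1. Keep all regulators with adipate fitness above 1 and t above 4. When most cells cannot grow, the winner may barely grow itself.
2. Choose a partner that scores strongly on pimelate or suberate, not glucose, and adjoins complementary catabolic genes. It may repress another necessary step.
3. Build both single deletions and the double immediately. The screen cannot test combinations, and a deletion that does nothing alone may matter in the pair.
4. Compare replicated growth curves with wild type, because evidence for such pairing is thin. Keep a single if it matches the double.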